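Co-precipitation from mixed cell populations is meant to reveal proteins that bind across cell contacts. Usually each population supplies one protein. However, a bait may need the partner in its own membrane before it can seize a neighbour's copy, so the minimal design misses a real complex.

Minimal peptides can mislead in T cell assays too. Shortening the residues that precede the recognised core can weaken the response, possibly by loosening attachment to the presenting molecule. In both settings, the obvious binding elements need help from their surroundings.

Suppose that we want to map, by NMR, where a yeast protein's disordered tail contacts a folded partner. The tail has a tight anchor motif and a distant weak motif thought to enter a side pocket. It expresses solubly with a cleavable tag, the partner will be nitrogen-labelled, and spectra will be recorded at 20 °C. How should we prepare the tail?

The help in this case may come from within the tail, as local structure that presents both motifs together. Boiling the lysate, a common shortcut for disordered proteins, might destroy it. Anchor signals would still shift, while faint changes at the pocket could lead us to reject a true contact. That risk is unproven for this tail, and supplying an extra component would not be the cure.

Lacking a predicted domain does not guarantee recovery from unfolding, so use cold lysis and native affinity purification, avoiding heat, urea and guanidine through storage. Test the pocket itself by displacement of a specific fluorescent probe, since overall affinity can look nearly normal. Compare a deliberately denatured aliquot too: weaker competition with similar overall binding would support the suspicion.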